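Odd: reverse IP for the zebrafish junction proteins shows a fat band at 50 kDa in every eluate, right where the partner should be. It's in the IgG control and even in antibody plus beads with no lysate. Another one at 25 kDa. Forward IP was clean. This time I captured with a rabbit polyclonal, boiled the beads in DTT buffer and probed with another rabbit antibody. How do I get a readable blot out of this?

Those are the heavy (50 kDa) and light (25 kDa) chains of your capture antibody, which your anti-rabbit secondary detects. The no-lysate control confirms it.

The quickest fix is to rerun leftover eluate and detect with a conformation-specific anti-rabbit secondary, such as TrueBlot. Reduce and boil thoroughly, because it recognises any IgG that stays folded. A light-chain-specific secondary also works, leaving mainly the 25 kDa band. Alternatively, use a mouse primary with a cross-adsorbed secondary, or conjugate your rabbit primary directly to HRP.

If the heavy chain still shows or distorts the lane, crosslink the antibody to the beads with DMP or BS3, wash off uncoupled antibody, and elute without DTT, adding it after removing the beads. Keep the no-lysate lane to show that any remaining band is real.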